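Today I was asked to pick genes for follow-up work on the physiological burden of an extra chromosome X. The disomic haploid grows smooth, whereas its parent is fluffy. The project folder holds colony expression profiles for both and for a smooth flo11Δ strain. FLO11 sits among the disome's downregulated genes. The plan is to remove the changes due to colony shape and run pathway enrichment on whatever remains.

The disome represses FLO11, and our only smooth control lacks it. That gives them something in common besides shape. Deleting FLO11 disturbs many genes, even its regulators TEC1 and MGA1, while smoothness itself may disturb few. Filtering on that overlap could discard much of the biology we're after.

I'll first build cis3Δ in the parent and profile two independent isolates of each deletion alongside parent and disome. Since cis3Δ has little validation across backgrounds, I'll check for smooth colonies and largely preserved FLO11 expression. I'll leave chromosome X out of normalization, take log2 ratios to the parent, and subtract one from the disome's X genes.

The least perturbed of the equally smooth mutants will set my estimate of the shape effect. I'll set aside only genes that shift comparably in all smooth strains. Everything else goes into enrichment, in two groups: changes shared with flo11Δ, consistent with reduced Flo11, and changes unique to the disome. The first group may contain regulators that help make the colonies smooth, so it deserves follow-up too.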